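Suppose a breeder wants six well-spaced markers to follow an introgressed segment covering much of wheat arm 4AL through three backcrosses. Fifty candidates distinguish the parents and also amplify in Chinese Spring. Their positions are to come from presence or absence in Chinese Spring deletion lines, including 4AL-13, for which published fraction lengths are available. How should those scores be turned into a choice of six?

Start with what produces a band. Let a marker lie at position x, measured from the centromere, and let a line be broken at b. A simple terminal deletion gives a band when x < b. For a second line broken farther out, at c, x < b implies x < c. Thus, with lines sorted from most to least deleted, a marker can switch from absent to present but never back.

The usual reading reverses this argument and infers x < b from one band. That requires the line to contain nothing beyond b. In 4AL-13, nominally broken at 0.59, sequence from near the tip remains, so a band means either a proximal marker or one within that retained piece. A marker chosen to watch the inner arm could actually sit near the tip, leaving crossovers in the inner region undetected. Replication returns the same band, and a distal control outside the piece reveals nothing.

The two possibilities do differ in other lines, which gives the procedure.

1. Score all fifty candidates across the series together, with euploid, arm-specific and 4A-lacking nulli-tetrasomic controls.

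2. Sort the lines to minimize switches from present back to absent. Published values are only a starting point, since several distal 4AL breakpoints are misordered and lines with equal values differ in content.

3. Accept x < b only if that line and every line broken more distally give the band.

4. Where one line's extra bands resist any reordering, suspect a retained fragment. Put those markers in a separate bin, positioned from the remaining lines.

5. Compare with a genetic map, since the panel cannot fully locate such a fragment, allowing for disagreement among maps near the tip. Also question any supposedly proximal marker matching 7AS and 7DS, because distal 4AL carries a segment from the related arm 7BS.

Choose the six markers from across the corrected bins that span the introgression.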